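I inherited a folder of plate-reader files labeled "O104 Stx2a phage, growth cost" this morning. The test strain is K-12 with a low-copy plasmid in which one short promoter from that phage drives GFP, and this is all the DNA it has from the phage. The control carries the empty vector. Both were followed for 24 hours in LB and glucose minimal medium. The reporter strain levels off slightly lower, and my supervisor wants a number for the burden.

The folder name makes me pause over whether final OD is usable. K-12 lysogens of the outbreak phage or its close relatives can double normally in LB and then lose most of their turbidity after growth ends, landing near 10-30% of the parent. That appears to come from prophage induction without any added agent. For one of those strains, I would want phage-to-chromosome qPCR in both media before talking about burden.

But my strain has just a promoter fragment. It has none of that phage's replication or lysis genes, so that cause is absent. I can treat this as a routine reporter cost calculation.

First, I will match the wells to the plate map and check that both strains had the same antibiotic and similar starting densities. Then I will subtract each medium's blank and inspect the traces for bubbles or evaporation.

Second, I will fit ln(OD) against time over the exponential interval of each culture. The slope is the growth rate, and ln(2) divided by the slope is the doubling time. Should the glucose cultures show an initial burst on leftover LB, I will fit the later phase.

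Third, I will average the readings over a common plateau window to get each yield, making sure they fall in the reader's linear range.

Fourth, I will calculate two costs per medium. The rate cost is 1 − reporter rate/control rate, and the yield cost is 1 − reporter yield/control yield.

Finally, I will combine duplicate wells and calculate uncertainty across independently started cultures. If the small gap holds up, I will report it as the burden of the reporter construct relative to empty vector. The existing files should be enough for that, and I have no reason to order phage primers or set up plaque assays.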